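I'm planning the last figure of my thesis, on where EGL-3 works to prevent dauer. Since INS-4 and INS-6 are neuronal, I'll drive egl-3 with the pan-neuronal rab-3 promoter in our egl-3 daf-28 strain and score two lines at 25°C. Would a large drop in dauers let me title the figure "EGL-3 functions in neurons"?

That would show sufficiency only. Intestinal EGL-3 transgenes also reverse most of this defect, and muscle-directed ones help, for reasons still unsettled. Other labs find tightly restricted rescue for other phenotypes, so check yours by adding intestine and muscle constructs. Confirm expression and compare two or three lines each with non-transgenic siblings. To identify the normal source, first try removing native egl-3 from each candidate tissue, although this isn't validated here and sources may overlap. Until then, title a positive result "Neuronal EGL-3 is sufficient in daf-28 mutants."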